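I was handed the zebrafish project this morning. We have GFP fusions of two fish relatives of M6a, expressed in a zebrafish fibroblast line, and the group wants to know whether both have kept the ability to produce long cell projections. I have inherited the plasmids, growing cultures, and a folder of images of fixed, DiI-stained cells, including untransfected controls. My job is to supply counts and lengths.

My first thought was to trace DiI, since every sample has it. But if these proteins make thin tubules as M6a does, the dye may stop short or miss them entirely. The better tubule maker would lose the most, and I could wrongly call it inactive.

I'll trace GFP instead. That means I need a new control, a GFP-tagged membrane protein that reaches the surface and doesn't tubulate. Free GFP won't do, given how little cytoplasm a tubule holds.

Could I rescue the old images? DiI's weakness is described only qualitatively, for one protein, so it deserves a check. I'll trace each channel independently and calculate DiI-to-GFP ratios for counts and matched lengths. If either is below one by more than my retracing error, DiI goes. Should we still want a common stain, I'll make red fusions and validate NBD-C6-sphingomyelin, which fills tubules further.

Even perfect agreement won't reveal projections destroyed by fixative, potentially about half. I'll compare live and fixed GFP counts and lengths for every construct, and work live if either declines.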